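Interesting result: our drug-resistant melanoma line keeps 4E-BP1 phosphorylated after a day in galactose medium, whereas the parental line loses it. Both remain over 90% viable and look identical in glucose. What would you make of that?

Most likely your resistant line has greater oxidative capacity, so it maintains ATP in galactose and keeps mTORC1 on. That would fit the shift towards mitochondrial metabolism seen in some BRAF and MEK inhibitor-resistant melanomas. I'd consider three explanations, in this order:

1. The cells avoid energy stress. Phospho-ACC should then rise only in the parental line, and an hour of 100 nM oligomycin in galactose should remove the difference. Keep it brief, as this combination soon kills cells.
2. They are stressed, but mTORC1 doesn't respond. Falling ATP without a rise in phospho-ACC suggests defective LKB1 or AMPK signalling. High phospho-ACC with sustained phospho-S6K points towards Akt, ERK or altered TSC2 regulation.
3. Phosphorylation of 4E-BP1 has become independent of mTOR. It would then survive two hours of 250 nM Torin 1. Rapamycin won't settle this, because Thr37/46 is largely insensitive to it.

One blot should separate these. Run both lines in both media, with oligomycin and Torin conditions, and probe phospho-ACC, phospho-S6K, and phosphorylated and total 4E-BP1. Use dialysed serum and match density and drug exposure, since the lines may simply exhaust residual glucose at different rates.

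If the first explanation holds, measure oxygen consumption and test whether phenformin restores drug sensitivity, which would suggest a dependency you could exploit.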